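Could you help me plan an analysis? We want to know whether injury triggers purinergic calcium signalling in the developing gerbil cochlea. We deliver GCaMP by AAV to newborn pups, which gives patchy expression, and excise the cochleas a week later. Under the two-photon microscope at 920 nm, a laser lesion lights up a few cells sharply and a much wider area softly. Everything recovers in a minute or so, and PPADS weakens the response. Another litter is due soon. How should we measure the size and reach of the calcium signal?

Injured cochlear epithelium can brighten under two-photon excitation even when it contains no indicator. This brightening also lasts about a minute and is weakened by PPADS, so your soft halo could be inflating both size and reach. The evidence comes from mice on one microscope, and the presumed cause, ATP-driven cell shrinkage, is unproven. You will need to measure it in gerbils.

1. Most importantly, leave several pups without GCaMP and lesion their cochleas identically. Match age, turn, depth, laser power, detector gain and lesion size. One quiet cochlea settles little, because the effect is intermittent.

2. After imaging, immunostain for GFP to identify transduced cells.

3. On standard-deviation projections, outline those cells separately from diffuse patches. Your patchy expression supplies untransduced neighbours for comparison.

4. Subtract background from a quiet region. Average the 30 seconds before the lesion for F₀, then calculate ΔF = F − F₀ and ΔF/F₀. Accept responses that exceed baseline by three standard deviations and then decline. Compare the groups in ΔF too, since a dim baseline exaggerates ratios.

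5. For diffuse activity, count pixels above a fixed threshold suited to your noise, subtract the preceding 30-second running mean, and integrate positive deflections. Leave out the deflection immediately after the lesion, using regional traces for that period.

6. Lesion each cochlea before and during PPADS, at a fresh site each time, since pooling animals can hide the effect. Include drug-free pairs to control for order, and do all of this in GCaMP-free tissue too.

Call the response calcium where it follows transduced cells and clearly exceeds the GCaMP-free response. Its reduction by PPADS should also be larger. Look at single cells, because staggered transients can average into a slow hump. Your sharp, bright cells are probably mostly reporting calcium, but the halo needs this comparison before it counts towards reach.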